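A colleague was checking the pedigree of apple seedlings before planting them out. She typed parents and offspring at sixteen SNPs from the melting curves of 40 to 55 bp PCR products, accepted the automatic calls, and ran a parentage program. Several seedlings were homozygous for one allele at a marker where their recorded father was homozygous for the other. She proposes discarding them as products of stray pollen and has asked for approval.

Keep the seedlings until that marker has been checked, because either they or their father may be heterozygous. A chromosome that mismatches a primer can start amplifying late and never catch up. This can happen even at the 5' end, although evidence for that case is sparse. The curve drifts toward the homozygote for the perfectly matched allele, and the parentage program sees a false exclusion.

Reopen the normalised and derivative plots. Each marker should show a single heterozygote shape and at most two homozygote curves. Rerun samples with any further shape, particularly a near-homozygote with a faint early shoulder, and leave persistent oddities unscored.

Then amplify and sequence about 500 bp around the SNP from an atypical heterozygote, a typical one and a homozygote. Add the father and the disputed seedlings however clean they look, since complete loss of an allele gives a normal curve. The short product cannot reveal the problem, because the primers have overwritten their binding sites.

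If those sites differ among chromosomes, substitute a validated spare marker and rerun the parentage analysis.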